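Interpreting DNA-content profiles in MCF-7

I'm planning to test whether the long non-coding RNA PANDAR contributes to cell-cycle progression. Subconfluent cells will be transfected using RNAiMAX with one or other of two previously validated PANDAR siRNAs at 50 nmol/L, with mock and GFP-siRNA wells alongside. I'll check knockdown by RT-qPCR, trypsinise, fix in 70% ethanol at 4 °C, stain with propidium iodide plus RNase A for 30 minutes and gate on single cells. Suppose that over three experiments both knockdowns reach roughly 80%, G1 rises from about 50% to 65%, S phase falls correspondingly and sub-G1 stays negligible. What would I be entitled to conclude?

An siRNA can repress partly matching transcripts, and 50 nmol/L is high enough for this to occur. To explain these results, however, two different sequences would each have to produce a similar G1 shift through unintended targets while the GFP siRNA did not. Provided that their seed sequences differ, this is much less likely than an effect of their shared target. The mock and GFP wells also account for general transfection stress.

A separate limitation is that DNA content measures proportions of cells rather than transit rates. Selective loss of S-phase cells could raise the G1 fraction, but moving from 50% to 65% would require losing roughly a quarter of all cells. Negligible sub-G1 makes that unlikely, although it does not exclude every form of death.

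With both controls remaining near 50% G1, the supported conclusion is that PANDAR depletion causes G0/G1 accumulation and a reduced S-phase fraction without evident apoptotic DNA fragmentation. This indicates that PANDAR contributes to normal G1-to-S progression in MCF-7 cells. It does not establish complete arrest, distinguish G0 from G1 or identify a mechanism. EdU labelling would be the natural next step for measuring reduced S-phase entry.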